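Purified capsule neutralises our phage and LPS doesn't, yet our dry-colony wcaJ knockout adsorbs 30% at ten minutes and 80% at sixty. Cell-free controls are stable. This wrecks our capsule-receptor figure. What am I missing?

Dry colonies only show that bulk capsule is gone. A wcaJ knockout may retain large polysaccharide that binds phage slowly, which fits your neutralisation result. This doesn't hold for every strain, so check yours. Alternatively, the knockout exposes a secondary receptor: free LPS failing to neutralise doesn't exclude an outer membrane protein, or LPS that only works in a membrane. Your numbers roughly fit a steady 0.03 per minute, so if the parent adsorbs within minutes, your figure survives as a rate comparison.

The other candidates are capsulated cells in the culture and reversible sticking. I'd separate them this way:

- Streak the actual assay culture, check the deletion by PCR and spot phage on it. Mucoid colonies or an intact wcaJ band mean you should repurify.
- Extract polysaccharide from 10⁹ CFU each of knockout and parent, remove LPS and compare uronic acid. Look for large polymer by 12% SDS-PAGE with alcian blue, confirming it with capsule antiserum or a specific depolymerase.
- Dilute the adsorption mix 100-fold, wait ten minutes, then spin and titre. Recovered phage indicate reversible binding, while continued loss suggests irreversible attachment.
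- Run parent, knockout, a different capsule mutant, complemented strain and an unrelated non-host at equal viable counts, sampling at 0, 2, 5, 10, 30 and 60 minutes. Binding only where polymer remains points to residual capsule. Similar loss on the non-host suggests nonspecific sticking. Use only pre-burst points for sensitive strains.

If specific, irreversible binding persists without polymer, test proteinase K and periodate treated knockout cells to point towards protein or sugar, then make the corresponding double mutants. Meanwhile, plot rate constants and say that capsule is required for rapid adsorption, provided the comparison bears that out, and that residual capsule hasn't been excluded.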